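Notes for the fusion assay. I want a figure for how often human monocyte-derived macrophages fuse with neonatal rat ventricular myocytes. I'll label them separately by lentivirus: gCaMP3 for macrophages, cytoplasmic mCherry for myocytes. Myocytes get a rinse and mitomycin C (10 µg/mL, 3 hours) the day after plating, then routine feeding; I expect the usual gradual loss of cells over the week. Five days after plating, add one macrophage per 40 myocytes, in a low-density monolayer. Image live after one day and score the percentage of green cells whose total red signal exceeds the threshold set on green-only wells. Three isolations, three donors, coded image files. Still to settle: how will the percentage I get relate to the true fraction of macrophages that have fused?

Picture what one of your macrophages meets when it lands. The myocytes have been dying gradually since mitomycin treatment, and feeding won't have removed all the adherent corpses and fragments, many of which contain mCherry. The macrophage is a professional phagocyte with roughly forty myocytes' worth of territory to itself. Within hours it has spread, recognised exposed phosphatidylserine and started eating, and it carries on until you image it.

What it swallows stays red. mCherry tolerates acid and resists lysosomal proteolysis well, so it accumulates in phagolysosomes. Could there be too little to matter? It need only exceed a threshold set on macrophages that have never met red material, so a small part of one bright myocyte could suffice. Even if only one macrophage in ten ate that much, it would swamp a fusion rate of a percent or so, and uptake here could easily be more common than that. Total red signal cannot distinguish the two, and the error will recur with every donor.

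The macrophage also spends most of its time at low resting calcium, where GCaMP3 is dim. If it fuses with a myocyte, the sensor is diluted but may flash with each beat, so a snapshot could miss some hybrids. That loses a fraction of an uncommon event and is unlikely to offset the engulfment.

Your percentage will therefore overestimate fusion, probably by a large factor, and could be substantial with no fusion at all. Score confocal images instead for diffuse mCherry filling the same cytoplasm as the green signal, excluding red puncta and overlapping cells. Record short movies too, since calcium transients in time with beating support a functional hybrid. Add macrophages fed dead mCherry myocytes to show what eating alone produces, and confirm candidates by finding human and rat nuclei within one cell boundary.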